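# Checking "locked" AsLOV2 controls under long illumination

When you use a "locked" mutant to control an optogenetic experiment with hours of illumination, the mutant can still respond to light. In Gal4-VP64 with an AsLOV2 insertion, in HEK293T-derived cells, the dark mimic C450V and the lit mimic I532E/A536E both change reporter expression about 20-fold after overnight blue light (450 nm, 0.34 mW/cm², 22 hours). Wild type switches over a hundredfold, while Q513L, another dark mimic, does not respond. If you assume C450V is locked, you could mistake its response for an effect of light unrelated to AsLOV2.

## Why it happens

I532E/A536E probably keeps switching because it destabilizes the Jα helix but only partly mimics the lit state. For C450V, one possible explanation is that light still changes the domain's conformation without the cysteine-flavin adduct. Local damage from excited flavin is another, though less likely, as long linkers largely remove even wild-type AsLOV2's effect.

## What to do

1. Make Q513L alongside C450V (full-length phototropin numbering). Add I532E/A536E if you need a lit mimic.
2. Run the mutants, the parent switch and the protein lacking AsLOV2 side by side, in darkness and at your real light intensity and duration. Keep the reporter unsaturated and subtract autofluorescence.
3. Accept a dark-state control only if its dark/light ratio is near one and its absolute output matches the parent's in darkness. This applies to Q513L too, because an inactive protein also gives a flat response. If your switch is off in darkness, also confirm that the mutant is expressed.
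4. If the protein lacking AsLOV2 responds, light is affecting your assay independently of AsLOV2. If it stays flat and a mutant responds, that mutant is unsuitable as a locked control, whether the cause is switching or flavin-mediated damage.

## How far this reaches

Results with these mutants differ between labs, so check them in your own construct. Don't assume that this pattern carries over to other host proteins, insertion sites, terminal fusions or cell types, or to brief or brighter illumination.

## When the usual mutants are still right

C450V needs no replacing if it stays at the parent's dark level under your illumination. I532E/A536E remains useful as a partial shift toward the lit state in darkness. Residual light sensitivity cannot affect samples that never receive activating light, although C450V lowers the Gal4 switch's output even in darkness.

## The decision

Test Q513L and C450V together, and use whichever stays at the parent's dark level in both light and darkness. If neither does, treat neither as locked.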